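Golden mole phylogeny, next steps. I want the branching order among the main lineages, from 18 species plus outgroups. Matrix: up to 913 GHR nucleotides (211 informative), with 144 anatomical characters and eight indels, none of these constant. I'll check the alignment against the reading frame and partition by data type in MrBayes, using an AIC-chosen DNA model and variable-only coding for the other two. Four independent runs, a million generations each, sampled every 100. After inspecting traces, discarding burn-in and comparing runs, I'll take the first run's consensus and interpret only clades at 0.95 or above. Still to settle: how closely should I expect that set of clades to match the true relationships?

Expect most retained clades to be real, but the tree to be incomplete. With 211 informative nucleotides plus anatomy, well-separated groups should resolve, while short, deep branches may miss 0.95. Support is conditional on one gene and a simple anatomical model, so an occasional supported clade could be wrong.

Could variable-only coding dictate the branching? It matches how these characters were collected, and mainly prevents inflated branch lengths. It applies to every candidate tree and leaves the DNA model unchanged, so any rearrangements should involve near-ties that the cutoff already excludes. I'll keep it. If the four runs agree, the first consensus will serve, with weaker nodes reported as unresolved.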